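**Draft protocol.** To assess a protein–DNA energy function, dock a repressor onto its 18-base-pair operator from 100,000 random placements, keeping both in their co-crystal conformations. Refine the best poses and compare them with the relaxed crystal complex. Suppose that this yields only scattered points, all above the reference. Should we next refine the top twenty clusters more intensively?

**Comments.** DNA bending need not concern us, since the bound shape is supplied. However, the proposed follow-up looks only where the first search already went. Local improvement deepens known minima and leaves distant ones undiscovered, which flatters any candidate installed in its own minimum beforehand.

That candidate is your crystal complex, and its lead might wrongly be credited to the function. With two proteins, random-start RosettaDock can leave deeper false funnels unseen despite this many decoys. I suspect the same with DNA, although it needs checking. Neither polished clusters nor matching half-runs would settle it, so change how competitors are generated.

1. Pilot low-resolution replica exchange at three temperatures, from mostly bound to mostly unbound, aiming for 25% swap acceptance.
2. Run four independent simulations, checking for repeated unbinding and rebinding and for shared populated regions.
3. Discard the hottest level and badly scoring poses, and refine the remainder like the reference.
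4. Fail the function if a wrong basin is clearly deeper. Pass it provisionally only if sampling converges with the native clearly lowest.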